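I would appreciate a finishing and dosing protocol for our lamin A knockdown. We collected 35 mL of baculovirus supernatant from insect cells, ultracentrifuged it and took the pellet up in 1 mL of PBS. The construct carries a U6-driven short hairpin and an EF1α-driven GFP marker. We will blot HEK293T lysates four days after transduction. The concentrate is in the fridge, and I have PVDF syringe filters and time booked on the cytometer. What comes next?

Most people would filter the concentrate and set the dose from its GFP titre, and for your experiment that is correct.

It would be a poor choice if the particles had to ferry soluble protein from the insect cells, trapped between nucleocapsid and envelope. Filtering such a concentrate can sharply cut protein delivery with little sign of it in the titre. Your hairpin and marker are both transcribed in the recipient cell, so only the genome has to arrive, and it still does after filtration.

1. Mix the stock gently until no clumps remain. In the cabinet, pass it through a 0.45 µm PVDF filter into a sterile tube. A small-diameter unit will retain less of your millilitre.
2. Divide it into aliquots. These keep for up to two weeks at 4 °C. For longer storage, add 5% glycerol, freeze at −80 °C and recheck the titre after thawing.
3. Incubate a sample in antibiotic-free medium, since this pore size does not guarantee sterility. Replace the batch if it is contaminated.
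4. Add serial dilutions to wells containing a known number of HEK293T cells, leaving one well without virus. Spin the plate at 600 × g for 30 minutes.
5. Read GFP by flow cytometry at 24 hours, setting the gate on the untreated well.
6. Find the volume of original stock that turns 10% of cells green. Transducing units per mL equal 0.1 times the cell number, divided by that volume in mL.
7. Try several doses and choose one that transduces most cells while leaving them healthy. Give a non-targeting hairpin virus at the same units per cell.
8. Harvest on day four and blot for lamin A alongside a loading control.

GFP is a suitable guide to dosing here because it reports the very event your knockdown relies on, which is delivery of working DNA.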